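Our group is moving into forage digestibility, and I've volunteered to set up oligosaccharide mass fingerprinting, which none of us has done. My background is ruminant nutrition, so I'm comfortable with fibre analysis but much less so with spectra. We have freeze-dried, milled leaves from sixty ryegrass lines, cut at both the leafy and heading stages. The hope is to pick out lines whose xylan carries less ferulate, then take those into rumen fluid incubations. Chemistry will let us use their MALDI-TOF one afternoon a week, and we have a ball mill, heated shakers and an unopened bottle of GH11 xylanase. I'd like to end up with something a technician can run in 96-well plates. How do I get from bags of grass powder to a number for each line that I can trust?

I'd score each line by its feruloylated share of the xylan fragment signal, then validate that chemically. Pilot about eight samples first.

Ball mill, wash three times with 70% ethanol and once with acetone, and dry. Digest 5 mg in deep-well plates with 500 µL of 20 mM ammonium acetate, pH 5.5, and about 5 U of xylanase, shaking overnight at 40°C. Check that your enzyme suits these conditions and lacks feruloyl esterase, and avoid alkali, which removes ferulate. Heat at 95°C for ten minutes and centrifuge.

Dilute tenfold, mix equally with DHB (10 mg/mL in 50% acetonitrile, 1 mM sodium chloride) and spot 1 µL in triplicate. Acquire calibrated positive reflector spectra over m/z 500 to 2000. Pentoses are 132 Da apart, ferulate adds 176 and acetyl adds 42. Divide feruloylated peak areas by all assigned xylan peak areas.

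Acetylated fragments (m/z 743, 875) have isotope peaks 2 Da higher that overlap feruloylated ones (745, 877) and can inflate the score. How much this matters in ryegrass is uncertain, so check both stages in your pilot. If they appear, add an acetylxylan esterase that spares ferulate to every digest, and confirm that 743 and 875 vanish while 745 and 877 persist.

Run three independent digests, randomised across plates, with enzyme blanks and a pooled grass control, aiming for under 15% variation. Compare lines within each growth stage.

The score ranks only what the enzyme releases and largely misses cross-linked ferulate. Before the rumen incubations, check a dozen lines spanning the range by alkaline hydrolysis and HPLC, expressing ferulate per unit xylose. If the rankings disagree, screen by HPLC instead.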